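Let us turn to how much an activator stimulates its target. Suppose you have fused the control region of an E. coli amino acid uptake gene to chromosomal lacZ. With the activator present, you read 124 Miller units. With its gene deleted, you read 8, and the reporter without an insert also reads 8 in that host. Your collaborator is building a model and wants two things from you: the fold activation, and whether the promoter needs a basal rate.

A quick subtraction would give your collaborator a basal rate of zero and infinite activation, and these data justify neither. Inserting DNA can lower a reporter's background, perhaps by reducing read-through from upstream. A weak promoter can then bring the total right back to the empty reporter's value.

See how much hangs on this. If the fragment's own background were 4 in both hosts, activation would be 120 over 4, or thirtyfold. If it were 7, activation would be nearly 120-fold. Repeating the original measurements cannot tell you which is right.

So measure that background. Map the start site and, for a sigma-70 promoter, change the adenine at −11 to thymine, sparing the activator's binding site. Disable any other promoter facing lacZ too. Assay the intact and disabled fragments together in both hosts, and subtract disabled from intact within each host. The difference without activator is your basal activity, and the ratio of the two differences is your fold activation. If the denominator is within error of zero, give only a lower bound. Until then, tell your collaborator that the basal rate is unresolved.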